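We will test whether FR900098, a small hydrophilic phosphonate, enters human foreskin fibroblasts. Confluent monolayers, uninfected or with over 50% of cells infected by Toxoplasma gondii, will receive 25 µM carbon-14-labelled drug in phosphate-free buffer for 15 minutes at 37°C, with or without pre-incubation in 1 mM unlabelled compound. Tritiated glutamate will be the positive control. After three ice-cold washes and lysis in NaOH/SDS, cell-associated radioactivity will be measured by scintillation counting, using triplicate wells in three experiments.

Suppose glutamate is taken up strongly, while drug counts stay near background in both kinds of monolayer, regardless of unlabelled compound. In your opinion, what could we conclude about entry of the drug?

The assay measures label retained after washing, so a compound that entered and was immediately pumped out could resemble one that never entered. P-glycoprotein is the obvious pump to consider, but it would need to be abundant in these cells and to transport this drug efficiently. Neither is likely. It mainly handles fairly lipophilic, neutral or cationic molecules that partition into the membrane, whereas FR900098 is small, very polar and negatively charged at physiological pH. Foreskin fibroblasts also express little of it, and ice-cold washes largely halt transport during processing. Efflux by this pump is not a credible explanation for the low counts.

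The rest of the design supports a straightforward reading. Strong glutamate uptake shows that the monolayers transport solutes and retain them through the washes. Phosphate-free buffer removes competition at any phosphate carrier the drug might use. The lack of an effect from a fortyfold excess of unlabelled compound, with counts already near background, gives no sign of saturable uptake. With more than half the cells infected, a substantial parasite-induced entry route should also have been visible.

I would conclude that FR900098 enters human foreskin fibroblasts poorly, if at all, at 25 µM over 15 minutes, and that Toxoplasma infection does not detectably increase its uptake. The host plasma membrane is thus a barrier to the drug reaching the intracellular parasite.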